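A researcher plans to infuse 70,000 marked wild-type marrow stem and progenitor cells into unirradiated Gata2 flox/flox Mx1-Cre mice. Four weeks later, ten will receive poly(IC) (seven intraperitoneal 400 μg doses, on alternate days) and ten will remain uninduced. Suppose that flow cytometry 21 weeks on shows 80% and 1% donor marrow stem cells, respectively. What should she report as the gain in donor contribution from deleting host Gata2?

Induction of Mx1-Cre with poly(IC) is a standard way to delete genes in adult mouse blood cells. It relies on the cells responding to interferon, on that response passing before measurement, and on the inducer not itself favouring one of the populations being compared. The question is whether this unirradiated chimera has those properties.

Interferon drives stem cells into cycle, and repeated doses can impair them, so the uninduced group differs in more than deletion. To explain a rise from 1% to 80%, however, it would have to shift the donor-to-host ratio about 400-fold. Such selection is plausible when donor cells cannot sense interferon, but these are wild type. They have also been resident for four weeks and receive the same seven doses as the host cells. Interferon or transient Cre activity might shift the balance modestly, but neither is likely to approach that size. Gata2, by contrast, is essential for stem cell maintenance, and its deletion removes only the host competitors.

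The readout also assumes that stem cell markers are reliable. Interferon raises Sca-1 and can distort gating, but that subsides within days to weeks, long before this measurement. Finally, the control assumes little spontaneous deletion. Mx1-Cre can leak, but 1% donor contribution is about what unconditioned hosts would be expected to allow, so leakage has had little effect here.

She should report a gain of about 79 percentage points, from 1% to 80% of marrow stem cells at 21 weeks, following induced deletion of host Gata2. This describes donor share and does not imply an eightyfold rise in absolute cell number. Poly(IC)-treated Cre-negative recipients would formally measure the inducer's contribution, but are unlikely to change the conclusion.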